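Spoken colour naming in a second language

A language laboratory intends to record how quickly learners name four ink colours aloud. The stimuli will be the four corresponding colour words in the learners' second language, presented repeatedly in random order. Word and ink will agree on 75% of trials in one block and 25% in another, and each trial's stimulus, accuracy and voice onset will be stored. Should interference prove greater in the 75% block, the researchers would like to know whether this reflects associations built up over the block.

Accumulated learning must be distinguished from the influence of a word's most recent appearance. With k colours and congruent proportion p, a word requires the same answer as last time with probability p on congruent trials and (1 − p)/(k − 1) on incongruent trials. Here the gap is two-thirds in one block and zero in the other, so any matching benefit would enlarge the block difference.

In first blocks of three-colour keypress Stroop, adjusting for these matches removes that difference. Findings vary from lab to lab, and the share explained in spoken naming is not established, so measure it directly.

Before exclusions, trace each word to its last occurrence within participant and block, however remote. Code `match` as +0.5 for the same required answer and −0.5 otherwise. Omit first appearances and trials with current, preceding or last-occurrence errors. Fit multilevel `congruency * block_type` models to identical trials with and without `match`, then add response repetition and separate lags of 1, 2, and 3 or more.

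If little changes, report both models and retain the unadjusted estimate. If part survives, report that part. If the interaction is near zero with a narrow interval, report that recent word history can account for it and drop the cumulative-learning claim.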